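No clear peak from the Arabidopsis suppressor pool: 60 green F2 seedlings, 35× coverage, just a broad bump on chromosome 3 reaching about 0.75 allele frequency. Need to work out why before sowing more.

The bump is probably real linkage, with a pool that isn't all homozygous. My first suspect is a dominant or semidominant suppressor. Selecting green F2s then gives an expected peak of about 0.67, easily read as 0.75 at 35×. Next is a recessive suppressor with misscored seedlings, though roughly a third of the pool would have to be wrong.

Your existing records are the quickest test. Assuming you backcrossed to the unsuppressed mutant, green F1s and about three quarters green F2s mean dominance, while mutant F1s and a quarter green mean recessive. If you crossed to wild type, many seedlings are green simply because they aren't homozygous for the original mutation, so check that allele in your reads. A much rarer green class suggests two required loci.

If you still have the plants or their tissue, genotype them individually at a marker under the peak. Dominance predicts about two heterozygotes per homozygote and almost no noncarriers. Misscoring predicts mostly homozygotes, plus some heterozygotes and noncarriers.

For a dominant suppressor, pool the non-green siblings, in which the causal allele should fall to zero, or use F2s whose F3 families are all green. For misscoring, rescore at a later stage and pool only unambiguous plants. More coverage of the present pool won't fix either problem.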